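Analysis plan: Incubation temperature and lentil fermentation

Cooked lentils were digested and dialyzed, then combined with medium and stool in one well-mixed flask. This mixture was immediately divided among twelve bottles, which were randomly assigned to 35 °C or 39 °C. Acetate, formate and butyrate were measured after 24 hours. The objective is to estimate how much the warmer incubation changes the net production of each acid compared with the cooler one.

The analysis will compare endpoint concentrations directly. For each acid, we will subtract the mean at 35 °C from the mean at 39 °C and report a 95% confidence interval, treating the bottle as the experimental unit.

We considered whether individual baselines were required. They matter when different foods are compared with one another or with water, because a digest may still contain acids after dialysis. Groups can then begin at unequal concentrations, and that gap is mistaken for microbial activity.

In this design, all twelve bottles were filled from a single inoculated mixture. Any acid remaining in the lentils was distributed equally between the temperatures. The difference in net change is (warm endpoint − shared start) − (cool endpoint − shared start), which reduces to the difference between endpoints. No baseline adjustment will therefore be applied.

A positive value will be interpreted as a shift toward greater net production at 39 °C, whether through more formation or less consumption. Conclusions will concern the temperature contrast for this digest and inoculum.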